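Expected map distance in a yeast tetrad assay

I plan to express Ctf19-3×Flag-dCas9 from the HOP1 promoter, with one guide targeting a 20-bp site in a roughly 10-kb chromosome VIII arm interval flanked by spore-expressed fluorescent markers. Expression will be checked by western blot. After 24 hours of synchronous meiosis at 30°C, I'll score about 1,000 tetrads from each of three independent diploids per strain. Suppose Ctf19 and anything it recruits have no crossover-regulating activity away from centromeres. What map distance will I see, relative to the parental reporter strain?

Map distance in this interval depends on how often Spo11 makes breaks there and how often those breaks are repaired as crossovers. By assumption, Ctf19 and its partners affect neither, and dCas9 does not cut DNA. Any change would therefore have to come from occupying the site or from expressing the fusion.

A bulky bound protein could obstruct break formation or repair, or shift nearby nucleosomes. However, one dCas9 covers roughly 30 bp, about 0.3% of the interval, and even a disturbance spanning a few nucleosomes reaches only several percent. Breaks cluster in narrow hotspots, mostly at promoters, so a guide placed directly in a dominant hotspot could matter more, but nothing given suggests that placement. Repair tracts extend further, yet the machinery routinely works through protein-bound chromatin, and a crossover displaced slightly still counts if it falls between the markers. Expression from the HOP1 promoter is largely confined to meiosis, and a general defect severe enough to bias which cells form tetrads is also unlikely.

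These effects can be compared with the assay's resolution. At a typical rate of roughly 0.3 to 0.5 cM per kb, the interval would measure about 3 to 5 cM, although local hotspots could put it outside that range. At 4 cM, 3,000 tetrads contain about 240 tetratypes, giving a sampling error near 0.25 cM. A difference between strains would have to reach roughly 0.7 cM, or 15 to 20% of the total, to stand out. One bound complex at an ordinary site is unlikely to do that.

The expected map distance is therefore the same as that of the parental reporter strain within sampling error, a ratio of about 1. If the parent measures 4 cM, the fusion strain should read roughly 3.5 to 4.5 cM.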